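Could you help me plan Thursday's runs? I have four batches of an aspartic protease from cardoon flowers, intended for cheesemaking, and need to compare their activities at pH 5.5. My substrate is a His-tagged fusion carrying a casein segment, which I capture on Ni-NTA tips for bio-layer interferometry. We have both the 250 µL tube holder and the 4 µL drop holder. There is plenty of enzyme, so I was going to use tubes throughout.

Please move the last wash and the digestion into drops. At your pH, tagged substrate leaches off nickel in a tube, making every batch look more active and flattering the weakest most. In 4 µL that net loss essentially stops, probably through rebinding.

Keep one buffer throughout and shake at 2200 rpm.

1. Collect 30 seconds of baseline in a tube.
2. Load in a drop until saturated, trying 14 µM for 60 seconds.
3. Rinse in a tube for 60 seconds, even though the trace keeps falling.
4. Rinse in a fresh drop for 30 seconds. It should level out after the transfer shift.
5. Swap in 4 µL of enzyme and fit the linear decline at about 2 to 10 seconds.

Report the negative slope in nm/s, less the drop blank's rate, without applying any tube drift. Match the loading between batches and use dilutions where rate scales with enzyme.

This behaviour has been checked under few conditions, so first confirm that buffer and pepstatin-inhibited enzyme run flat with solvent matched. Limit drops to about five minutes.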